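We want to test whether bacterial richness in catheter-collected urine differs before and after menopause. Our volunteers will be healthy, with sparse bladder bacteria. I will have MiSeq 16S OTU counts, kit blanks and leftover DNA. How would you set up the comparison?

Settle which OTUs count first. Intermittent contaminants escape blank subtraction and inflate richness.

Check whether five separate PCRs of one blank share a dominant contaminant. If so, count OTUs outnumbering it within each specimen, plus those at 20–100% of its level that no blank contains. Exclude the remainder, which costs some true richness. Calibrate the 20% on your blanks, since it isn't established across kits or for diverse communities.

Lacking that benchmark, measure load, and in sparse specimens count only OTUs that repeat across PCRs and aren't explained by controls. Then compare groups using the filtered richness.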